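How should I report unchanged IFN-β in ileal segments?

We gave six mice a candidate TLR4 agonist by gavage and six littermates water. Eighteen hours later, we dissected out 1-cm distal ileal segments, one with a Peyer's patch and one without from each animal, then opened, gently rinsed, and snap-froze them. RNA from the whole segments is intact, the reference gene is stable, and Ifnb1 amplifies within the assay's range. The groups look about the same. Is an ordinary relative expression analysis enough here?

Best answer: Yes. A flat ileal result can mislead when segments have spent the night in culture, because villi detach into the medium and may take the response with them. In that setting, you would spin down the medium and extract the pellet separately. Your eighteen hours passed inside the mouse, and the tissue was frozen at dissection. The villi went into the homogenizer with the wall, so there is no missing culture fraction to recover.

Proceed in the usual way.

1. Check your no-template and no-reverse-transcriptase controls. Ifnb1 has no introns, so contaminating genomic DNA can amplify just like its cDNA.
2. Confirm that the target and reference assays have similar efficiencies, close to 100%, as the calculation assumes a doubling in each cycle.
3. Average the technical replicates, then calculate ΔCq = Cq(Ifnb1) − Cq(reference) for each segment.
4. Keep segments with and without patches in separate comparisons, since they contain different mixtures of cells.
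5. For each segment type, calculate ΔΔCq = mean treated ΔCq − mean control ΔCq. The fold change is 2^−ΔΔCq.
6. Do the statistics on the ΔCq values, counting each mouse as one replicate. Welch's t-test is a reasonable choice for two independent groups.
7. Convert both confidence limits for ΔΔCq to fold changes with the same formula, and plot the individual animals alongside the estimate.

If the interval is narrow and includes 1, report that you detected no change in whole-segment ileal Ifnb1 at this dose after eighteen hours. If it is wide, say how large an effect remains compatible with your data.

Keep the claim to that tissue, dose, and time. Should you want to pursue the compound, verify its activity in cells known to respond through TLR4 and then sample earlier. The harvest you used is appropriate for the comparison you have made.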